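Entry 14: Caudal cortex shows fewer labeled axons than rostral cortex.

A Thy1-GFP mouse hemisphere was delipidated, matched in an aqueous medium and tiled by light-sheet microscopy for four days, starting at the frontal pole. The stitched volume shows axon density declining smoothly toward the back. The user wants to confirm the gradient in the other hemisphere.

Suspect signal loss in the later tiles. GFP bleaches and also fades at room temperature, so reducing power alone may fail. Reimage the first tile and see whether it has dimmed. For the second hemisphere, add 1% (w/w) EDTP (Quadrol, not EDTA) to the matching solution, agarose and imaging bath, then recheck the refractive index. Expect brighter GFP and slower loss, but keep exposure low. Evidence over days is thin, so first test spare slices against a pH-matched control. Scan from the back this time, since a true gradient will keep its direction.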